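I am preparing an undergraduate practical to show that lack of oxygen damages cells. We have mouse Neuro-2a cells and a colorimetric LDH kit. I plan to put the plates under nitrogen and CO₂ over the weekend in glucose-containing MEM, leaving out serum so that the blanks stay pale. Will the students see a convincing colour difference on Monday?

They may see very little. Serum withdrawal can spare hypoxic neuroblastoma cells, seemingly because idle cells spend less ATP making protein. Use deoxygenated medium containing 10% serum, and have students subtract a cell-free blank of it. Wells with 5 µg/mL cycloheximide should illustrate protection through slowed translation.

Rehearse with and without serum, in hypoxia and air, for 24, 48 and 72 hours. The evidence comes from one human line, and some non-neuronal tumour cells show the reverse, so your mouse cells need their own check.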